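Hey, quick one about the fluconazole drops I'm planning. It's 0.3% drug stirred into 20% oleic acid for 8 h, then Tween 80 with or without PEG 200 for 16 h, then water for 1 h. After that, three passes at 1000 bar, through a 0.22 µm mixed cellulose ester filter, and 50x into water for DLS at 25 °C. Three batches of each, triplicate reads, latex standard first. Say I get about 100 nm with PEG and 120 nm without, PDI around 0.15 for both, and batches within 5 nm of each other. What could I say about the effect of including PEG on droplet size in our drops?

The homogenizer breaks up the oil while Tween 80 coats the new surface, and PEG 200 can shift the resulting size by changing the viscosity and how the surfactant behaves at the interface. DLS then gives an intensity-weighted hydrodynamic diameter from how fast the droplets diffuse. After a 50-fold dilution, there's too little PEG left for its viscosity to distort that reading appreciably.

The step I'd think about is the filter, since it could remove or reshape large droplets. But at 100 to 120 nm and a PDI of 0.15, most are well below the 220 nm rating, with roughly a few percent of the signal coming from anything larger. Tween-coated droplets that small should pass a hydrophilic membrane largely unchanged. Any trimming of the tail would affect the 120 nm preparation more, slightly narrowing your gap, and substantial merging would tend to give broad, erratic distributions. Both formulations get the same filtration anyway, and the filtered material is the product you care about.

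A 20 nm difference is about four times the spread between batches, so you could say that including PEG 200 reduced mean droplet diameter in the finished drops from about 120 to 100 nm, roughly 17%, with no evident change in polydispersity. Average the triplicate reads within each batch, then report the Z-average and PDI as mean ± SD for three batches, stating the dilution and the 25 °C measurement temperature.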